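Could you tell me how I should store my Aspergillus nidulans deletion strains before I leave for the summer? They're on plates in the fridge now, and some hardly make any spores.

Freeze them in glycerol at −80°C, using spores for the strains that make them and pieces of mycelium for those that don't. Both should keep for years. Refrigerated plates dry out and pick up contaminants, and the poor sporulators are the ones you'd most likely lose.

Start about two weeks before leaving if you can. Subculture each strain onto fresh medium with whatever supplements its markers require, and grow for three to five days at 37°C, or cooler for anything temperature sensitive. For good sporulators, rub the conidia into a few millilitres of sterile 0.02% Tween 80, add sterile glycerol to a final 20%, and divide the dense suspension between cryovials.

For the poor sporulators, cut five or so plugs, about 5 mm across, from the young growing edge and submerge them in 15 to 20% glycerol. Leave them for half an hour, then freeze slowly, in a cell freezing container or a polystyrene box inside the freezer. Growing them in the light on unsealed plates with 0.6 M KCl or 1.2 M sorbitol sometimes improves sporulation, but don't keep subculturing in pursuit of spores, as you can select suppressors.

Make at least three vials per strain and split them between two freezers. After a couple of days, revive one of each and check that it grows and looks right, keeping the original plates until then. Spore stocks can be scraped while still frozen, whereas plugs should be thawed quickly and laid on fresh agar.

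If you have no −80°C freezer, conidia suspended in sterile skimmed milk and dried on sterile, indicator-free silica gel keep for years at 4°C. For the poor sporulators, use plugs in sterile water in screw-cap tubes, which also make a good backup. If you're leaving within days, freeze material from the healthiest parts of your current plates and ask a colleague to test it and keep the plates sealed in the fridge.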